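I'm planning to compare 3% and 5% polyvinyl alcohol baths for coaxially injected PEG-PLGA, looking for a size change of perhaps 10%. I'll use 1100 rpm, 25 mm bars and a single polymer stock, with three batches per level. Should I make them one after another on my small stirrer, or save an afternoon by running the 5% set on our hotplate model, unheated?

Most people would ask about variation between polymer preparations, but your single stock takes care of that. I would look instead at how the faster schedule gives each condition its own instrument. Repeats tell you only about things that vary among them, so an instrument's steady influence gets reported as part of a deceptively precise result.

People who estimate fossil preservation rates meet something similar. With certain sampler options, each computer run looks stable while separate runs give very different answers, probably because each stays within a limited set of solutions.

Your three batches on one stirrer are like the samples within one run. Their closeness cannot tell you where another stirrer would land. An offset in one direction would hand you a false surfactant effect, and in the other could erase or reverse a real one.

Make them one after another. Two models showing the same rpm can produce mean diameters about a third apart, far more than you hope to detect. Unequal agitation is the probable reason, but the evidence is thin and offers no correction factor. Don't let a calculation that the speeds could hardly differ so much persuade you otherwise. Keep the vessel, bar and needle fixed, and if you ever must change stirrers, first repeat a reference formulation in three batches, measuring at least 200 particles.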